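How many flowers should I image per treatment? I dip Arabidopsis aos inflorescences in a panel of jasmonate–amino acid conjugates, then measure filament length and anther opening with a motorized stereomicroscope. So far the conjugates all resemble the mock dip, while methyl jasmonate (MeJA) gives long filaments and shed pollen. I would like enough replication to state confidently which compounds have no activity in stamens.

First dip some plants in JA-Ile and see whether your setup detects the known hormone. Until it does, no number of images will make your negatives meaningful.

Externally applied JA-Ile barely restores fertility, and dipping is no dependable cure. MeJA shows only that your plants can respond, since it may enter closed buds far more readily than a conjugate. Detecting your compounds in whole inflorescences would likewise leave anther exposure unknown.

Treat six or more plants each with 500 µM JA-Ile, 440 µM MeJA or 0.1% Tween-20 vehicle every day for two weeks, growing the MeJA set apart. Keep some flowers for silique counts. Evidence here is sparse and concerns seed set, so check your imaging endpoints directly.

If JA-Ile resembles mock, label the panel inconclusive. You could then try introducing solutions into buds or assaying COI1 binding with several JAZ partners, though neither is an established fix. Rescreen only by a route where JA-Ile works repeatedly, and check hits in aos gh3.10 jar1 for dependence on conversion to JA-Ile.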